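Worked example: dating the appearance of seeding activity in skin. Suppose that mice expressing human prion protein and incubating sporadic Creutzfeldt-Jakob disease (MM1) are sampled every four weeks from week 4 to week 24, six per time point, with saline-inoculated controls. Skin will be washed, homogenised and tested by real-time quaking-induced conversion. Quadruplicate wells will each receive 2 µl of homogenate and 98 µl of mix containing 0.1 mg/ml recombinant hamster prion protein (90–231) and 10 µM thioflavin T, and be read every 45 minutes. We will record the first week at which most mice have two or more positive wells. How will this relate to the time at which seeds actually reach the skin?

Let's start with the substrate, since we are asking human seeds to convert hamster protein. A mismatch would matter if it cost enough sensitivity to delay detection by a four-week interval. But transmission barriers in animals predict this reaction poorly, and truncated hamster protein is a standard, highly sensitive substrate for sporadic CJD, including MM1. We have little reason to expect an appreciable delay from that choice.

Now consider how much skin we test. If the homogenate is 10%, four wells contain only about 0.8 mg, and less after any dilution needed to relieve tissue inhibition. Two positive wells out of four require roughly 0.7 effective seeding units per well, and at least four of our six mice must meet the criterion. The first sparse seeds could therefore go unnoticed, for a period that depends on how quickly they accumulate.

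We should read the recorded week as the first sampled time at which seeding activity is detectable in most mice, which puts an upper bound on typical arrival. If that is week 12, the detection threshold was probably crossed between weeks 8 and 12, while the first seeds may have arrived earlier. A positive result at week 4 would mean only that they were there by then.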